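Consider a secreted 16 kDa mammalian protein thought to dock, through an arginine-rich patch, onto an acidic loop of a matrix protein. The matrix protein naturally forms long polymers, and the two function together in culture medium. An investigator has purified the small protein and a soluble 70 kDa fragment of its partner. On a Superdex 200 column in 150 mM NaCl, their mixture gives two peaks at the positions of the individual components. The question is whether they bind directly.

A charge-driven complex should first be sought in nearly salt-free buffer. Ions weaken the attraction, and chromatography separates released partners before they can rebind. The customary reduction to 50 mM NaCl limits adsorption to the resin, but some complexes need about 5 mM and are largely lost at twice that. Activity in medium is no guarantee, since a polymer may combine many weak contacts.

Use 20 mM HEPES, 5 mM NaCl, pH 7.2, for dialysis of both proteins, incubation and elution. Incubate with a twofold molar excess of the smaller partner for five minutes on ice. Proteins that aggregate under these conditions are unsuitable. Otherwise, inject and compare fractions by SDS-PAGE with those from single-protein runs.

Co-elution is the criterion. Unbound basic protein may vanish onto the resin, a tolerable loss that a high-salt wash reverses. Re-equilibrate fully afterward.

Because these thresholds rest on limited evidence, repeat at 10, 20, 50 and 150 mM NaCl. Check for column artifacts by native mass spectrometry in about 5 mM ammonium acetate. Physiological relevance must be established separately.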